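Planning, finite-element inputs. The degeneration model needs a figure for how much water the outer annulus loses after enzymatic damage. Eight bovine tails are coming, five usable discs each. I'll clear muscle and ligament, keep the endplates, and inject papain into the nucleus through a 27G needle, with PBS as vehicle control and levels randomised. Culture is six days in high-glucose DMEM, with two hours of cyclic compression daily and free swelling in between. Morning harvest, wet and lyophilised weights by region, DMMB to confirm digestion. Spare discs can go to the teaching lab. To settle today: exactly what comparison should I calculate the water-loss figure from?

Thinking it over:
The natural calculation is papain against PBS in the outer annulus, within each tail. Both arms get the same puncture and injected fluid, a 27G hole is small for a bovine disc, and randomising levels deals with size. That difference should isolate the enzyme, but whether it represents water lost depends on where the water has been going all week.

Once I remove muscle and ligament, the discs spend twenty-two hours a day unloaded in medium, with the outer annulus directly exposed. Two hours of compression is unlikely to undo that uptake, and a morning harvest follows a night of swelling. The endplates restrain expansion only partly. My PBS discs could therefore finish well above their starting hydration (some labs find this in the outer annulus and others don't), and papain discs could look drier simply because they swelled less. I would then enter a loss into the model for tissue that had actually gained water. Nothing I currently plan to weigh would reveal that.

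Solids can move too. Digested proteoglycan can escape into the medium, lowering dry weight and making the remaining tissue seem wetter. That matters greatly in the nucleus, but outer annulus dry mass is mostly collagen, and the regional DMMB will show how much glycosaminoglycan has gone. Evaporation during dissection should affect both arms alike, so it doesn't change the design either.

What I lack is the starting value, and the discs I was giving away can supply it. From each tail I'll take one disc on arrival, with level randomised, and weigh its regions before any soaking or rinsing. That leaves two for papain and two for PBS.

I'll calculate PBS minus papain outer annulus water per gram of dry tissue, expressed relative to the same tail's fresh value, across eight tails. It enters the model as water loss only as far as the papain tissue also falls below fresh, and the remainder gets reported as reduced swelling. I'm fairly sure the controls will swell, though much less sure any true loss will remain.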